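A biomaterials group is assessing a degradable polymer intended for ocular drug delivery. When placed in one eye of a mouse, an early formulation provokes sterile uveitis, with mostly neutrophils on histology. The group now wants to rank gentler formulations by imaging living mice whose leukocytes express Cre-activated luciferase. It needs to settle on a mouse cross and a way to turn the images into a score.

Start with LysM-Cre, and score the difference between eyes divided by the flux from head fur.

To see why, take a simplified model. Let g be a session's overall brightness, which depends on factors such as luciferin delivery. Let B be background over either eye, S the light escaping from recruited cells, and F the fur background.

The treated eye reads g(B + S), the other eye reads gB, and the fur reads gF. Dividing the treated eye by its baseline gives (g/g₀)(1 + S/B), which confuses a bright session with inflammation. Subtracting the eyes removes B, and dividing by fur removes g:

D = (treated eye − other eye) / fur = S/F.

However, subtraction leaves the background's noise behind. The driver must therefore make S large relative to fluctuations in B, and neutrophil specificity does not ensure this. S100A8-Cre can yield no usable contrast in live mice even when neutrophils dominate, whereas the broader myeloid driver LysM-Cre can reveal the inflamed side.

That ranking is tentative and may not extend to polymers. Verify that D exceeds baseline and sham values and follows flow cytometry before comparing formulations.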